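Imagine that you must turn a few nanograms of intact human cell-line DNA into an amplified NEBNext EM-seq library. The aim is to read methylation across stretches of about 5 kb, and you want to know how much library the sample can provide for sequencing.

1. What would a hasty estimate get wrong?

It would treat input as the only limit, overlooking the yield forfeited by denaturing in 20% formamide at 85 °C.

2. Which treatment gives more?

About 67% formamide at 80 °C does. Combine 6.6 µL of oxidized, bead-purified DNA with 13.4 µL of formamide, heat for 10 minutes, and chill immediately.

3. Must the formamide be removed before deamination?

No. APOBEC tolerates the roughly 13% left in a 100 µL reaction, so add the deamination reagents directly.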